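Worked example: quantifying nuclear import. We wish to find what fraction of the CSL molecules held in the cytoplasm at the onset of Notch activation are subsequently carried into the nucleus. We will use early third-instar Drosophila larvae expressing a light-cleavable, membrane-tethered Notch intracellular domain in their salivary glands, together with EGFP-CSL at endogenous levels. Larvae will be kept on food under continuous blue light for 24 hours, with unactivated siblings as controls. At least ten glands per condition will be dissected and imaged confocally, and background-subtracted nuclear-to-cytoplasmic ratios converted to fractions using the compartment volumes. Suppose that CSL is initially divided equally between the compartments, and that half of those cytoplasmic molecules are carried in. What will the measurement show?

The tempting calculation starts with 100 molecules, 50 in each compartment. Moving half of the cytoplasmic molecules gives 75 in the nucleus and 25 outside, so the ratio of amounts rises from 1 to 3, and the imported fraction is (75 − 50)/50, or one half. This holds only if the same molecules are present at both times and none leaves the nucleus.

Over 24 hours, that assumption fails. Early third-instar salivary glands are growing rapidly, endoreplicating their DNA and making new protein, while existing CSL is degraded. New EGFP-CSL looks identical to the original cohort. Synthesis would have to be small relative to the starting pool to be ignored, yet merely maintaining concentration in a gland that doubles in volume makes at least half the final pool new. For illustration, adding 100 new molecules split equally would give 125 nuclear and 75 cytoplasmic, an apparent imported fraction of one quarter. If the new molecules were instead 90% nuclear, the apparent fraction would be 65%. The true value is one half in both cases.

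CSL can also leave the nucleus, so a molecule that was carried in need not be there at dissection. Volume corrections convert concentrations into amounts, and siblings supply the unactivated distribution at the same age, but neither identifies where a molecule began.

The measurement will therefore show the distribution of the CSL present after a day of signalling, probably with greater nuclear enrichment than in controls. It need not be 75:25, and even that value would not establish that half the original cytoplasmic molecules had entered. Answering the question requires marking that cohort, for example by photoconverting cytoplasmic CSL carrying a suitable tag at activation. Its nuclear arrival should then be followed over minutes to a few hours, with allowance for export and loss of label, and compared with basal entry in a non-cleavable control.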